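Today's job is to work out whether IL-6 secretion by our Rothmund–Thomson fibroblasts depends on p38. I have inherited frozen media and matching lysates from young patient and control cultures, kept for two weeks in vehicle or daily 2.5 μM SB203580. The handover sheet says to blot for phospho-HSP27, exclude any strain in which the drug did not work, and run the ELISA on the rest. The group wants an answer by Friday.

That exclusion rule could discard the very samples I need. Rothmund–Thomson cells can retain their phospho-HSP27 with p38 blocked, even when controls lose signal. I'll qualify each strain using p38's immediate target instead, by blotting total MK2 with 45–50 kDa well resolved. I need a doublet with vehicle, then only the lower band with drug, showing that the activated form has gone. A missing vehicle doublet leaves inhibition undecided. Strains that pass go into the ELISA whatever HSP27 does. Only then could unchanged IL-6 argue against dependence on p38.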